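Counting large electron events at 120–200 kV

When a direct detector designed for 300 kV runs at 120 kV, placing every electron at its intensity-weighted centroid loses high-resolution information. The trouble lies mainly in events of five or more pixels, roughly a quarter of the total. In maps built from these events alone, the brightest pixel beats the centroid by over half an ångström, and spreading the count over the event's footprint beats the centroid by about one. The unweighted geometric centre is worst. Spread large events evenly and keep centroids for smaller ones.

The likely reason centroids fail is that weak charge from backscattered electrons pulls them away from the entry point. Spreading probably helps by suppressing noise.

1. Threshold sparse, gain-corrected raw frames and group connected pixels into events. Position-only formats such as EER discard the footprints you need.
2. Place events under five pixels at their sub-pixel centroids. This is partly a storage compromise, since intensity-weighted spreading beats centroids for three- and four-pixel events at 120 kV.
3. For each larger event of N pixels, add 1/N to each pixel.
4. Reprocess from motion correction onward.

With alignments fixed, expect whole maps to improve by about 0.1 Å or less. At 200 kV, the signal-to-noise ratio (SNR) rises by roughly 10% at half Nyquist. Reprocessing can bring the gain to about half an ångström for a mid-sized protein complex at 120 kV, but adds little for a large capsid. That is not a like-for-like comparison, because motion correction, alignment, particle selection and defocus fitting all change, and any could be responsible.

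If you can store only single points, use brightest pixels for large events and flag them. Before summing the large- and small-event images, multiply the former's Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS is the noise power spectrum, and SNR = 2FSC/(1 − FSC), using half-map Fourier shell correlation (FSC) at equal event counts. At 120 kV, this beats plain centroids but gains less SNR than spreading.

Spreading helps on a Falcon III with virus particles at 120 and 200 kV and apo-ferritin at 120 kV. At 300 kV, large events cost little and centroids remain reasonable, while spreading every event makes maps slightly worse.

On another detector model, first recount one dataset with centroids and even spreading, keeping particles and alignments fixed. Compare FSC curves by event size at equal counts, put the cutoff where the centroid curves drop sharply, and confirm that the full map improves.

By default at 120–200 kV, spread events of five or more pixels evenly, keep centroids for the rest, and reprocess.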